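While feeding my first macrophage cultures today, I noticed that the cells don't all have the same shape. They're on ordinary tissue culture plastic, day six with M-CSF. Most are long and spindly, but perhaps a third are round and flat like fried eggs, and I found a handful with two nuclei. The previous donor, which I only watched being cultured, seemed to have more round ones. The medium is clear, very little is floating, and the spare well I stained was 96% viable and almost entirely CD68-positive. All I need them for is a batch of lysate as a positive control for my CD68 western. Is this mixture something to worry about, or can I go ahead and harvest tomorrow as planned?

Go ahead and harvest tomorrow. A mix of spindly and fried egg cells is normal for M-CSF macrophages, the proportions vary between donors, and a few binucleate cells are expected. With 96% viability and nearly all cells CD68-positive, you have what you need for a positive control.

Lyse them directly on the plate, since macrophages cling tightly and detaching them first loses cells. Rinse twice with cold PBS to remove serum, add about 100 to 150 µL of cold RIPA buffer with protease inhibitors per well of a six-well plate, and scrape. Leave the lysate on ice for 20 to 30 minutes, spin at about 14,000 g for 10 to 15 minutes at 4°C, and keep the supernatant. Measure the protein and freeze single-use aliquots at minus 80°C. Loading 10 to 20 µg per lane is a good start.

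On the blot, expect a broad band or smear at roughly 75 to 120 kDa, well above the predicted size, because CD68 is heavily glycosylated. Check your antibody's datasheet before adding reducing agent, as some clones work best on non-reduced samples.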